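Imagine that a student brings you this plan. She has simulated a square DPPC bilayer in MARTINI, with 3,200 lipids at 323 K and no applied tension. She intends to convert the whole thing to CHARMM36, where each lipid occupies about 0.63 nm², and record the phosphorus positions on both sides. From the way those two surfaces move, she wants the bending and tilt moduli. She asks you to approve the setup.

When does carrying a box between models cause trouble? Leaflets ripple in step only below a decoupling wavevector, qd. For DPPC, that drops from around 1.1 inverse nanometers in MARTINI to 0.82 in CHARMM36, so a patch that was just adequate can lose the points you need. But look at her lipid count. She has 3,200, comfortably above the 1,800 or so you would recommend. Her plan is fine, so let's walk through it.

First, find the side length. Multiply the lipid count by the area per lipid, halve it, and take the square root. That makes L about 32 nanometers.

Next, list the wavevectors, which are 2π/L times √(i² + j²) for whole numbers i and j. Keep the nonzero ones under 0.9qd, or 0.74. You get roughly 0.20, 0.28, 0.40, 0.44, 0.56, 0.59, 0.63 and 0.71. She has eight magnitudes for three unknowns.

Then she converts, equilibrates and runs. The broadest waves are slow in an atomistic membrane this wide, so she keeps sampling until their averages settle.

Now she Fourier transforms each phosphorus surface to get h₊ and h₋, and forms C(q) = Re⟨h₊(q)h₋(q)*⟩. She fits L²q⁴C(q)/kT to (1/κ + q²/κθ) multiplied by 1 − (q/qd)⁴. Here κ is the bending modulus and κθ is the tilt modulus. She lets qd float with them and updates the window afterward.

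For error bars, she compares wavevectors that have equal length but point in different directions, and she shifts the fitting range. Some trade-off between κθ and qd is normal for this lipid.

Finally, she should expect about 26 kT for bending and 60 millinewtons per meter for tilt. Her MARTINI values will probably be higher, especially for tilt, simply because the models differ. Tell her to go ahead with the box she has.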